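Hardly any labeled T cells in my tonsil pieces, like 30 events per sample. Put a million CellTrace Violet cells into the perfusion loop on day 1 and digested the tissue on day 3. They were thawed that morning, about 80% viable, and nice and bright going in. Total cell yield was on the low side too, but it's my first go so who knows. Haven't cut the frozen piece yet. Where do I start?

Cut the frozen piece first, to see whether the cells got in. Skip DAPI, which overlaps with CellTrace Violet.

1. Few labeled cells would mean poor entry, my best bet, since perfusion bypasses the vessels T cells normally enter through. Expect small numbers even in a good run. Rest thawed cells overnight, then settle them directly onto the tissue in a small volume for two to four hours before starting flow.
2. They may also be dying or settling in the loop. Circulate some without tissue and compare live counts after a few hours. Direct loading helps here too.
3. Plenty in sections would mean poor recovery, fitting your low yield. Mince finely, digest with collagenase and DNase for about 30 minutes, and acquire the whole sample.
4. Low yield could also mean lymphocytes are washing out, especially between collagen sponges. Count unlabeled cells in the medium, and embed in 0.5% agarose to improve retention and viability. If you already do, keep it, since circulating T cells can still reach embedded tissue.

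Next time, keep some labeled cells in a plate to check survival and set your gate.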